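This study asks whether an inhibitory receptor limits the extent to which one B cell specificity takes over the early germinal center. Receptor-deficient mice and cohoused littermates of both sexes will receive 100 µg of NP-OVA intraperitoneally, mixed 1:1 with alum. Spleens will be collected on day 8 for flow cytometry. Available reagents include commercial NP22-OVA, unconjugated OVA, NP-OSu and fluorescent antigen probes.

**Antigen selection.** We will not use NP22-OVA, since its avidity leaves so few OVA-specific competitors that increased dominance could go undetected. We will couple NP-OSu to OVA at molar ratios of 1:1, 5:1 and 10:1, dialyze, and estimate loading as (A430/4230)/(A280/30590), seeking values near 3 and 9. Each batch will be piloted in wild-type mice. The main experiment will begin only when one conjugate favors OVA, another favors NP, and both support measurable minority populations.

**Primary endpoint.** NP and OVA binding will be measured among live B220+ Fas+ GL7+ cells. We will calculate OVA/NP per mouse for the lighter conjugate and NP/OVA for the heavier one, then compare log ratios between genotypes.

**Interpretation.** Higher ratios in mutants under both conditions will support restraint of dominance. Enrichment of one specificity throughout will suggest a repertoire or antigen-specific effect.

**Supporting measurements.** We will report both frequencies, their sum, germinal center size, naive precursor frequencies and serum IgG1 against each target. ELISA will check that OVA epitopes remain accessible. Conclusions will not extend to later selection.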